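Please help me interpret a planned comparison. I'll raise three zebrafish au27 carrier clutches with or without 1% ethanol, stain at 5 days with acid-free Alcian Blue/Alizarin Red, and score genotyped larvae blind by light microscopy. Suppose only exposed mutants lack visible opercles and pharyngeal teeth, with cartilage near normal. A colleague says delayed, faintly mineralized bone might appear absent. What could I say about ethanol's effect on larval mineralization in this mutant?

I start by imagining the larva building these structures. Its opercle begins to mineralize at around three days, and its first pharyngeal teeth at about three to four. By day five it has been adding mineral for a day or two, so I am looking well after both should have appeared. Fixation then stops that process, and because the stain is acid-free, the mineral it has laid down should survive to bind Alizarin Red.

Could a larva sitting in 1% ethanol just be running late? Ethanol does slow development, but its exposed siblings experience the same bath and still make visible opercles and teeth, as do unexposed mutants. The exposed mutant alone would have to fall roughly one to two days behind. At that stage its jaw and gill cartilages would look distinctly immature, yet they are near normal. A general delay of that size is therefore unlikely.

Then I consider my colleague's narrower possibility, that the bone-forming cells lag and deposit too little mineral to see. That could happen, since light microscopy can miss traces and unmineralized matrix takes up little dye. But these larvae go through the same fixation, bleaching and staining as siblings whose bones show clearly. To disappear, their structures would have to contain far less mineral, which is itself the defect I am testing for. Faint or late bone would change my description of the mechanism while leaving the comparison intact.

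I would conclude that ethanol strongly impairs opercle and pharyngeal tooth mineralization in au27 mutants at five days, with cartilage largely spared, consistent with a gene-ethanol interaction. I would report "no detectable mineralized opercles or pharyngeal teeth at five days." Only if I wanted to claim permanent loss, or that the structures never form, would I need older larvae, Alizarin fluorescence or osteoblast and tooth markers.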